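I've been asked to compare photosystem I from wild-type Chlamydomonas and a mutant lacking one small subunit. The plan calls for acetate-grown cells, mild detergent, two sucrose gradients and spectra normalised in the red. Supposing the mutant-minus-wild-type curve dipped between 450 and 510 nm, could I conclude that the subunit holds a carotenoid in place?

I'd be inferring membership from a signal that can't tell inside from next door. Such signals make a structure appear to own its neighbours. In microscopy, a protein on the rim of one membrane pit can be assigned to an adjacent pit of another kind, simply because their images overlap.

My equivalent would be carotenoid riding in the detergent around the complex. In cyanobacterial photosystem I, it can come through two gradients unequally and mimic a mutation effect at 350–520 nm. For this alga that is only a suspicion, but extra pigment on the wild type would give just such a dip, and I'd invent a binding site.

I'll therefore scan both samples, put them side by side through a third gentle gradient in the same detergent, and rescan the corresponding bands. Loose pigment should show as a dip that fades while the red difference stays put. If it merely shrinks, I'll repeat the run. Only a persistent dip will count towards an integral carotenoid, and I'll confirm that by pigment analysis of the repurified material.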